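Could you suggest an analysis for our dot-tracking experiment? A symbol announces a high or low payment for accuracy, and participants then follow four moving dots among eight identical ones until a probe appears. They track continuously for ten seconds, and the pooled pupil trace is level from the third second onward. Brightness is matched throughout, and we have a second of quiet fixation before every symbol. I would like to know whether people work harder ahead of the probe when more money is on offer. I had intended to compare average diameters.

Your plan suits these data. Average diameter can mislead when people begin preparing just before a predictable target, because the slow pupil has barely moved when the measurement ends. Dilation rate is more useful then. Your participants, however, work throughout the trial, and their pupils have settled for seven seconds when the probe arrives. Any sustained size difference has had time to develop, whereas the slope could be near zero at both payments.

Remove blinks, interpolate short gaps and reject badly recorded trials by the same rules in both conditions. For each trial, subtract the mean of the 500 ms before the symbol from the mean over seconds three to ten of tracking. Fix that interval before looking at payment effects. Average the scores by participant and payment, run a paired test, and report the difference with its confidence interval.

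Check that gaze position is similar across conditions, since it affects measured diameter. Better tracking at the higher payment would strengthen an effort interpretation, although excitement about the money could also enlarge the pupil.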